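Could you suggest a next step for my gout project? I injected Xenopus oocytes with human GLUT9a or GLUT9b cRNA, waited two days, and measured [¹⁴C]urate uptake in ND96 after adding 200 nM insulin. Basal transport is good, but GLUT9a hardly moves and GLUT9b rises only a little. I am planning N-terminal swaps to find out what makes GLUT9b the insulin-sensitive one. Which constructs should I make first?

Hold off on cloning and repeat the comparison without extracellular K⁺. You depend on the endogenous receptor, and ND96 contains enough K⁺ to hide a roughly threefold GLUT9a response. Your ranking could flip.

Continue expressing in ND96, then wash into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES (pH 7.4). Stay in it for 30 minutes with insulin and 60 minutes with urate at 25°C, checking linearity. Cover 50 nM to 1 μM insulin. Repeat your ND96 assay on the same batch, giving both buffers no-insulin and water-injected controls.

Calculate stimulated minus basal uptake as well as stimulated over basal, using background-corrected values. Expect K⁺ removal to leave GLUT9b with the higher baseline, so GLUT9a could lead in fold change while gaining about the same amount of urate. There may be little difference for your swaps to map.

Blot for phospho-Akt, and test 50 μM LY294002 with and without insulin to confirm PI3K dependence. Label any ranking with its buffer, because this artificial medium cannot tell you which isoform responds more in patients.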